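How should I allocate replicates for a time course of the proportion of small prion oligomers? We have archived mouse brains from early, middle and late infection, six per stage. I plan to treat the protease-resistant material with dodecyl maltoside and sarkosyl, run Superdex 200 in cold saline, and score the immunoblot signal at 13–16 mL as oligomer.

Your score equates slow passage with smallness, although the particles lose their solubilizer on the way. Sticking also slows passage, and replication can't average away that bias.

Large prions can land in your window, probably by adsorbing until the sample's micelles dislodge them. Small oligomers can predominate early and large multimers late, yet both could score as small, flattening a real trend. Light scattering may just report the micelles.

This isn't found in every lab, so schedule a pilot with one brain per stage. Run each load and column peak on velocity gradients with monomer and size standards, matching sample density to the gradient top and including a detergent gradient. Keep your column score only if it agrees with sedimentation and is unchanged by detergent in the running buffer. Otherwise, score the slowly sedimenting share in all six brains per stage, with every stage represented in each spin.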